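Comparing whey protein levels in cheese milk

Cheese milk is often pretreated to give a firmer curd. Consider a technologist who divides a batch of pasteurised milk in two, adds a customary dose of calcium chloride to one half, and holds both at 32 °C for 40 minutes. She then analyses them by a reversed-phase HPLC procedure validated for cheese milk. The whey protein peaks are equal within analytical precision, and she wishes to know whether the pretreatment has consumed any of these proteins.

The interpretation depends on how the firming agent works. Transglutaminase builds covalently linked products that appear to co-elute with whey proteins and can disguise their loss, making electrophoretic confirmation necessary. Calcium chloride, the only additive here, promotes non-covalent associations that come apart during normal denaturing sample preparation. The peaks can therefore be taken at face value. The technologist expresses each dilution-corrected area as a percentage of the corresponding control area, states the uncertainty, and correctly concludes that the pretreatment has not detectably lowered whey protein content.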